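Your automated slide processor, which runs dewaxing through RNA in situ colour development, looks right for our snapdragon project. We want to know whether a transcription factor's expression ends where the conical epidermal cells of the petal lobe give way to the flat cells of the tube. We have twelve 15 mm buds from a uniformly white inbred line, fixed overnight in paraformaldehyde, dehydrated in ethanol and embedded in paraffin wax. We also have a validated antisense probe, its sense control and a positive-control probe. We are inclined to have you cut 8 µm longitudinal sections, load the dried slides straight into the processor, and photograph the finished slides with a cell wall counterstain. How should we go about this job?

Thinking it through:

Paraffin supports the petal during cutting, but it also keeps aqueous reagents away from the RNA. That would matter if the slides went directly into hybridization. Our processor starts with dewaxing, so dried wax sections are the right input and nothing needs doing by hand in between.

Once the run starts, though, I will next see the sections fully processed, so the landmark has to last until then. Your line is uniformly white, which leaves no colour pattern to record beforehand. The boundary you care about is defined by cell walls, and those remain through dewaxing, protease treatment and hybridization. Some shrinkage would do little harm, because shape and signal will be read in the same cells.

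The plane of cutting matters more, since a slice that misses a cone's tip makes it look low. An 8 µm section is thinner than an epidermal cell is wide, so consecutive sections should settle doubtful profiles. The sense probe will show background, and the positive control will show whether a blank tube still contains detectable RNA.

I am confident that your plan suits the question. We will cut the longitudinal sections, put the dried slides straight into the processor with your three probes, and photograph the counterstained junction afterwards, setting aside any obviously oblique cuts.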